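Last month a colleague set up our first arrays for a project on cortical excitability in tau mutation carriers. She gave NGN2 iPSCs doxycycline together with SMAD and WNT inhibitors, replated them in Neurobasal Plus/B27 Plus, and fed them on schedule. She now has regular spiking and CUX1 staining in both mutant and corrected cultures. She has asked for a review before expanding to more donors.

Most people would accept the spikes and CUX1 and start comparing genotypes. Neither establishes cortical identity, because unpatterned NGN2 neurons show both.

The main concern is her replating medium. Plus steers newly induced neurons toward posterior fates, and would do so even with better patterning. Her concurrent inhibitors probably also gave only weak forebrain specification. She should test the existing cultures for FOXG1, TBR1, HOXA1 and PRPH, and revise the next run.

She should first complete six days in 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2. Four days is enough for PAX6 RNA, but robust protein needs six. After a wash and two days of 2 µg/mL doxycycline, **she should replate into standard Neurobasal with retinoid-free B27 and wait a full week before moving to Plus.** This retains the medium's benefit to firing.

A fortnight after replating, most cells should express FOXG1 and TBR1, with little HOXA1 or PRPH. Generality across donors is uncertain, so each new line needs those markers compared under early, delayed and no Plus.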